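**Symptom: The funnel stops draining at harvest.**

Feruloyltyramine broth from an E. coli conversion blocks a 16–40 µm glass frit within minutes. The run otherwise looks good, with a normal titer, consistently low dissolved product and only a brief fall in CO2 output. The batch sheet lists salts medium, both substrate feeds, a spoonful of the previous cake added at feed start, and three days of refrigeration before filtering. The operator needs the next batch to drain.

**Remedy:** Omit the old cake and filter on the day of harvest. Recycled solid acts as seed, which keeps dissolved product low but can make the broth clog. Pure crystals are no cure, and neither kind raises titer or prevents the respiratory dip. Let the next culture become supersaturated and precipitate unaided, expecting CO2 output to halve and recover within hours. Refrigeration beyond two days also hinders drainage. The case against seeding rests on few observations, so confirm it by comparing filtration time and recovery for fresh seeded and unseeded broths.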